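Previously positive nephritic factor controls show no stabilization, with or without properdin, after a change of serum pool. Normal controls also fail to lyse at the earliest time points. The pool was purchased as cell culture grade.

The new pool most likely has little or no active complement. Cell culture serum is often heat-inactivated at 56°C, which destroys factor B and C2, and even untreated lots are rarely handled to preserve activity. Since the normal controls don't lyse either, these runs say nothing against your nephritic factor controls.

Check the certificate for heat inactivation, then titrate the new pool beside the old one or fresh donor serum. Use rabbit erythrocytes in Mg-EGTA buffer with about 2 to 30% serum for 30 minutes at 37°C, including buffer and water lysis controls.

- If only the new pool fails, replace it with complement-preserved serum. Adding more, or supplementing factor B, is not a dependable rescue.
- If both lyse, put them side by side in your actual assay, since a weak pool may pass simple lysis yet build too little convertase.
- If known good serum also fails in your assay, remake the buffers, checking magnesium, then try fresh cells and fresh lysis reagent.

To make your own pool, clot blood from five or more healthy donors for 30 to 60 minutes at room temperature, spin cold, and freeze single-use aliquots at minus 80. Confirm early lysis and stabilization by a known positive before returning to patient samples, and test future lots before the old one runs out.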